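A trait that shows only under particular conditions can be invisible in a test that leaves them out. Fungal strains with improved protein processing can look no better than their parent when newly germinated. After days of induced enzyme secretion they stand out, probably because processing has become the bottleneck.

Similarly, a DNA repair mutant that fails in cells can pass a test with purified proteins. Its weakness emerges with somewhat more salt, possibly because its contacts with partner proteins no longer hold. Repeating either original test would only repeat the error.

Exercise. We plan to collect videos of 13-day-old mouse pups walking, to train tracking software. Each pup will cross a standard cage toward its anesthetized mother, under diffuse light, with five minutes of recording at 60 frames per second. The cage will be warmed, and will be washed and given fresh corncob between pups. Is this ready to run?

Solution. Not quite, for the plan expects a natural performance with most of the natural setting removed, and losing a supporting condition can hide the very thing sought. The fresh floor matches the young germlings or the low-salt tube, and walking is what goes unseen. We could gather hours of motionless pups and decide that they are too young. The other assays needed more strain, whereas this one needs reassurance.

The mother's scent does not suffice: on entirely clean bedding most pups may freeze, probably because unfamiliar surroundings suppress movement. Change the floor to 30 cc of the litter's own soiled bedding per 100 cc of clean corncob, evenly mixed, with a new portion after each wash. Film a few pups from several litters first, and proceed once most cross to the mother.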